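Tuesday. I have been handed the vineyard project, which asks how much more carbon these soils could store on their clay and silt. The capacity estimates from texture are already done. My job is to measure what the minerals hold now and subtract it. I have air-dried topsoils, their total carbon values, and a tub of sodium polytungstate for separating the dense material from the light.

Any carbon I lose will look like spare capacity. My instinct is to rinse the dense pellet clean, but after a sodium bath that mobilises organic matter. Three washes could take about a tenth of the soil's carbon and inflate my answer.

So I will aspirate, dry the pellet unwashed at about 50 °C, weigh it and grind it all. Current storage equals measured organic C × mass including salt / starting dry soil mass, so the salt cancels. Since residue stays in, today's job is confirming that the tub contains no C or N.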